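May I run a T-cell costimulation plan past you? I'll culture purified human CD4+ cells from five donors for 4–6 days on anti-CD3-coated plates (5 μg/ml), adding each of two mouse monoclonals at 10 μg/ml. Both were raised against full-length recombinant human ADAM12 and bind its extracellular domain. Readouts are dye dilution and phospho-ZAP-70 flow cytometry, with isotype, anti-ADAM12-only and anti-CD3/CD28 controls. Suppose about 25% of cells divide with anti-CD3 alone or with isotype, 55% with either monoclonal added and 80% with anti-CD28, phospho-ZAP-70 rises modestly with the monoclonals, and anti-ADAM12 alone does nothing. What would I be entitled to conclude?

If I imagine this conclusion proving wrong despite clean controls, the step I would suspect is the assignment of the antibodies' target. An isotype control cannot reveal binding to another T-cell protein, and an antibody against a different costimulator would also do nothing alone. But both monoclonals would have to bind an unintended molecule that happens to costimulate, strongly enough to double the dividing fraction. That is conceivable if they share an epitope with a related ADAM, but for two independent clones I think it unlikely.

I would also consider something in the antibody preparations that the isotype lacks, such as endotoxin or aggregates acting on residual monocytes. That would need both preparations to be affected and enough accessory cells to move division from 25% to 55%. With well-purified CD4 cells and culture-grade antibodies, I would not expect it. The modest phospho-ZAP-70 rise fits stronger receptor signalling, although it does not identify the target.

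I think you could conclude that both antibodies costimulate anti-CD3-driven proliferation of human CD4 cells, most probably by engaging ADAM12. They are not mitogenic alone, and their effect is smaller than that of anti-CD28 under these conditions. The phospho-ZAP-70 result is consistent with enhanced proximal signalling, without showing that ADAM12 signals directly or that a natural ligand does the same. Losing antibody binding and costimulation after ADAM12 knockout would make the attribution firm, but I would run the plan as it stands.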